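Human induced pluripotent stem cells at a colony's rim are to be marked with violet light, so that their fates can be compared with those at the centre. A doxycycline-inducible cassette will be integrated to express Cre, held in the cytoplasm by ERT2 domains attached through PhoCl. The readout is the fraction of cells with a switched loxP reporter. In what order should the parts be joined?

Each marked cell traces back either to Cre released by light or to fusion that slipped into the nucleus uncut. One ERT2 allows considerable slipping, so we want two.

Now let each PhoCl separate independently with probability p. If n sites must separate, the freed fraction is pⁿ. Placing one anchor on each side makes n = 2. For an illustrative p of 0.2, only 4% is freed, against 20% with one site. This may explain why flanked Cre can photoconvert without recombining, although the cause is unproven and an incomplete Cre N-terminus may also matter.

We therefore want two anchors, one cleavage site and full-length Cre with its N-terminus free. These requirements give Cre-PhoCl-ERT2-linker-ERT2.

Both routes to marking grow with protein abundance, and leak accumulates over time, so expression should be low and short. Titrate doxycycline from roughly 2-10 nM for 24 hours, remove it, and illuminate promptly at 405 nm. Five to six days later, subtract the untreated fraction from the induced lit and induced dark fractions, and divide the former by the latter. Keep the dose with the best ratio that marks enough stem cells.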